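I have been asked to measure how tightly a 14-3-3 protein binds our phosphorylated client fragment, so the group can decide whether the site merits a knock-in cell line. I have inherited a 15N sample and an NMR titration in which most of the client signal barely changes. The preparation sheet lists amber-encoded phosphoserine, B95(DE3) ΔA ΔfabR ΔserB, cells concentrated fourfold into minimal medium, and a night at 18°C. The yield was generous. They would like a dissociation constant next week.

I should measure the sample's phosphate content before fitting anything, and plan to remake it from a dilute, warm culture. This strain lacks RF1, so ordinary tRNAs can misread the amber codon. After dense labelling, as much as 90% of the product may be unphosphorylated, which could pass for feeble binding. The generous yield tells me nothing about that, and phosphatase inhibitors would not help.

I will run a Phos-tag gel alongside unmodified client and calculate shifted/(shifted + unshifted). Mass spectrometry should distinguish lost phosphate, at minus 80 Da, from a substitution such as glutamine.

For the remake, I will dilute a non-inducing overnight starter 1:100 straight into complete labelled medium, grow at 37°C, and add 1 mM IPTG at OD600 0.6–0.8. Expression stays at 37°C if solubility allows. I can hope for 80–90% phosphorylation, but support for that figure is slim, so I will first try 25, 30 and 37°C without isotope and choose by phosphorylated fraction. Only a verified labelled batch should inform the knock-in decision.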